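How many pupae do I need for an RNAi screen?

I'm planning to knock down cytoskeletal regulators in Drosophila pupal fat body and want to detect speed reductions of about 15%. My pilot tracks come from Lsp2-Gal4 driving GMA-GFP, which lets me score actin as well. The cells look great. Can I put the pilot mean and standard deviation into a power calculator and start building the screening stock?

Switch to LifeAct-GFP before calculating. GMA-GFP changes these cells' speed despite its previous use and normal-looking actin, so you would be screening already perturbed cells. Utrophin-GFP also slows them, whereas LifeAct-GFP has no significant effect.

Check your line by tracking nuclear mCherry with and without it, in about 20 pupae each, matching driver, stage, region and frame interval. Estimate reporter speed / control speed − 1, with a confidence interval across pupae. If the bias is comfortably smaller than 15% and actin dynamics are normal, power the screen using the mean and standard deviation of the LifeAct pupal averages.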